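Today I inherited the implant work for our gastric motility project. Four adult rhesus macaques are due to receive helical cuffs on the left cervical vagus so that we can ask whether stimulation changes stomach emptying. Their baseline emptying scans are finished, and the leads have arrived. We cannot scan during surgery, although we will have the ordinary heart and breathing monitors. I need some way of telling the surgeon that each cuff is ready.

Most people would wrap the nerve and turn up the current until the heart slowed. Here I should expect barely any slowing, and the wrapped cord could include the sympathetic trunk, which often adjoins or joins the macaque vagus.

My priority is therefore dissection. We will trace the trunk under magnification along 3 cm, suspecting fusion if it seems absent. We will move it clear of every coil, delicately opening any shared epineurium while protecting the fascicles.

Then I will watch spontaneous breathing under propofol. I will work upward from 0.2 mA with biphasic trains (30 Hz, 100 µs per phase), each lasting 30 seconds to catch the delayed response, between rests at least as long. I want 100 × (rate − baseline) / baseline to fall reproducibly below −20%, probably near 1 mA. Tachycardia means inspecting for sympathetic tissue, reseating, and retesting.

These expectations have little evidence behind them, so I will repeat trains in every animal. Passing will not exclude sympathetic fibers inside the vagus.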